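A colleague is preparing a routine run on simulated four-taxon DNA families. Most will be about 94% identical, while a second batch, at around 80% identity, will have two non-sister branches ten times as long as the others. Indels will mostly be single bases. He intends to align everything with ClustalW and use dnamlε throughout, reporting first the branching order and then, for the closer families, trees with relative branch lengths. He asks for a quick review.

Most people would start as he does, with one model that uses both substitutions and gaps, trusting similar sequences to align well. Yet at 94% identity, ClustalW's errors are enough to remove that model's entire gain in branching order. The extra 15–20% of correct trees available from true alignments is lost, and dnamlε ties with or slightly trails an analysis that treats gaps as missing. I recommend these steps.

1. Separate the two outputs, because they call for different treatments of the same alignment.
2. For branching order, keep every column, code gaps as missing, and run maximum likelihood with a substitution model. This is the most important change. The methods roughly tie on balanced trees, but in his batch with two long branches he should expect dnamlε to succeed about 20 percentage points less often.
3. For relative branch lengths in the closer families, retain dnamlε. Even after automatic alignment, it has about a tenth less error on a score that combines topology and relative lengths. He should not count on that margin in more divergent families, where it is sometimes negligible.
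4. Confirm the indel lengths in the simulation settings. Step 3 depends on their being mostly single bases. If he moves to mostly three-base gaps or adds a tail of longer ones, he should code gaps as missing for both outputs.
5. Reassess if he changes the aligner or indel model, or moves to larger trees or real sequences, since the balance could differ. He would simulate a few hundred families with matching length, divergence, gap sizes and tree shape, delete the gaps, and realign with the new pipeline. He would then score both treatments against the generating trees, adopting the indel model only where its lead exceeds sampling error.

For the present run, he should take all branching orders from the gaps-as-missing analysis and use dnamlε for the closer families' relative branch lengths.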